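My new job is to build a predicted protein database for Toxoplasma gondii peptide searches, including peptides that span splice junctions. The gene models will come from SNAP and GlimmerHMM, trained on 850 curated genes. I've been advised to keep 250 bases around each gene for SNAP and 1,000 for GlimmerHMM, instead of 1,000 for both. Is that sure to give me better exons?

With a kilobase for both, I would sacrifice up to about ten points of SNAP's exon sensitivity and specificity, and wrong boundaries mean wrong junction peptides. So yes, shorter flanks improve SNAP's exons. That is established on a chromosome of this species, for training sets of my size. GlimmerHMM's exons hardly depend on the choice, so it can keep its kilobase. SNAP will still miscall over half the exons, which makes its translations only candidates. I'll make the two exports as advised and build the database from both programs' predictions.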